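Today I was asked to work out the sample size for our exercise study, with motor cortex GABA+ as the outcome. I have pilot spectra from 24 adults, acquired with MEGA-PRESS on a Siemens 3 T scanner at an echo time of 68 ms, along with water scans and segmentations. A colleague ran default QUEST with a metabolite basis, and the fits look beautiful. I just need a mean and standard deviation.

What catches my eye is a spotless fit to Siemens data with no macromolecule term and no baseline. Something ought to be left over. Macromolecules contribute about half the peak, and these scanners often show an extra feature at 3.2 ppm. If GABA has swollen to include both, my mean is probably too high and my standard deviation partly describes an artefact. The sample size would inherit both errors.

So I will first draw the average GABA component over the average data and residual. If it spills across 3.2 ppm, I would sooner use a constrained, flat-baseline fit with ugly leftovers. Better still, I can add a 3.0 ppm macromolecule Gaussian (two protons, 14 Hz at half maximum), keep the baseline stiff, and use its sum with GABA, once I have checked that neither spills over.

I would also like to see water-referenced values, without tissue correction, climb with grey matter fraction. But even 60 people leave such a correlation uncertain by about ±0.25. With 24, I will choose on component shapes and then calculate power.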